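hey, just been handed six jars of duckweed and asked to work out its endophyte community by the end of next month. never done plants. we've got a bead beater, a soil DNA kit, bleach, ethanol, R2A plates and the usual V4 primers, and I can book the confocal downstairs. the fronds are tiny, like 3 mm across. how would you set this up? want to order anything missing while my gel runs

I'd sequence V4 from surface-sterilised and rinsed-only fronds from each jar. Order chloroplast and mitochondrial PNA clamps (pPNA and mPNA) now, checking they match your duckweed, or host reads will swamp everything. Also get sodium thiosulfate, Tween 20 and cell strainers, and book sequencing.

- Pilot the bleach this week, since tiny fronds are easily overtreated. Try 0.5% available chlorine with 0.01% Tween for 30 seconds, 1, 2 and 5 minutes, moving fronds in a strainer. Quench in sterile 2% thiosulfate and rinse three times.
- Plate the last rinse and frond imprints on R2A for 5 to 7 days at 25 °C. Choose the mildest treatment giving clean plates and green fronds.
- Bead-beat three 50 mg replicates per jar and treatment with your soil kit. Include extraction blanks and final rinses.
- Start with each clamp at 0.5 µM, adding 10 seconds at 78 °C before primer annealing. Aim to submit by week three.

If clamps are delayed, 799F/1193R primers avoid most chloroplast DNA, though you'll need to gel-purify the smaller bacterial band.

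Surface DNA can survive bleach, so call your hits candidate endophytes. To confirm bacteria are inside, order Cy3-labelled EUB338 mix, a NON338 control and paraformaldehyde for confocal FISH, and clear the chlorophyll with ethanol. Before bleaching anything, start a backup culture from each jar.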